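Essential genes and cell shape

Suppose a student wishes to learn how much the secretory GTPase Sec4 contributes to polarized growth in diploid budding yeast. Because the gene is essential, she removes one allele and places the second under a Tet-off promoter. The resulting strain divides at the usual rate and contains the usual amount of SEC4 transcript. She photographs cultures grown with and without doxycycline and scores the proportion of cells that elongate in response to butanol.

Two changes separate her repressed cells from normal yeast: strain construction and drug treatment. Her experiment measures only the second. Yet losing an allele and native control can itself compromise morphogenesis while sparing growth and transcript abundance. The portion overlooked can exceed the portion measured, although how commonly this happens is unknown.

A complete design includes the wild-type parent and an add-back, made by integrating SEC4 with about 1 kb of each flank into the conditional strain. All three are scored together, with and without a dose that lowers expression but largely preserves growth. For wild-type (W), untreated (U) and repressed (R) proportions,

R/W = (U/W) × (R/U).

That is, the total effect equals the baseline effect times the repression effect. Any fold change the drug produces in wild type is first divided out of R.

R/U suffices only when replicate cultures place U/W confidently near 1. A baseline deficit reversed by the add-back demonstrates a role for the gene, whereas failed rescue points to a background mutation or a construct problem. Either finding should be reproduced in another transformant.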